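More spots, you might think, must mean more recycling. Biologists measure autophagy, the cell's recycling system, by blocking breakdown and counting the fluorescent spots that pile up. But long drug exposures can alter counts even in mutants incapable of autophagy, possibly by disturbing other processes. Any extra spots get booked as recycling.

The general difficulty is that an inhibitor can move your readout without the process you meant to study.

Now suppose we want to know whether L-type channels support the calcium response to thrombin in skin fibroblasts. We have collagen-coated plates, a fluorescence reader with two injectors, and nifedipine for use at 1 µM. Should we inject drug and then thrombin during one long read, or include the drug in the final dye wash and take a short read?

Once again we are inferring a process from the difference a drug makes, and that difference contains all the drug's actions. Calcium corresponds to the spots, and nifedipine to the breakdown blocker. If it raises the baseline or depletes stores, thrombin's response may shrink, and we would overrate the channels. We have no mutant here, and no reason to trust a shorter exposure, so we must watch the drug arrive.

Nifedipine alone can raise calcium in lung fibroblasts at this concentration. The evidence is slim, and for skin it is only a suspicion, but take the long read. First, in separate wells, replace 50 mM NaCl with KCl. If thrombin-responsive cells show no entry, L-type involvement is unlikely. Otherwise, record two untreated minutes, inject nifedipine or vehicle, and follow it for five to ten minutes. Proceed to thrombin only if calcium holds steady.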